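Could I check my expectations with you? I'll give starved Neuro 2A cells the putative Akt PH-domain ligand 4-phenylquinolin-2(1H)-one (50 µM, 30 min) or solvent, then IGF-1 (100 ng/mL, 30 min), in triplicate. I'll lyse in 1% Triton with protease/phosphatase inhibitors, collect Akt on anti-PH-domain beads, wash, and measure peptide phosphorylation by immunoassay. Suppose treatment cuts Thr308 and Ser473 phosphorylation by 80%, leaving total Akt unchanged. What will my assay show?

Your ligand and capture antibody both target the PH domain, so I first wondered whether treated samples would yield less Akt. That requires the compound to cover the epitope and stay bound during capture. Roughly, a few microlitres of cells lysed in a few hundred dilutes 50 µM to about 0.5 µM once the medium is removed. Cellular accumulation could raise that, but Triton micelles will soak up much of such a hydrophobic molecule. A reversible micromolar ligand should exchange within seconds, whereas excess antibody, typically of nanomolar affinity, captures for an hour or more and holds on. Substantial loss is therefore unlikely, and blotting the beads for Akt would confirm it.

The opposite worry is that washing removes the inhibitor and restores activity. It will remove the compound, but activity on the beads depends on the phosphorylation acquired in the cells. Your phosphatase inhibitors preserve that difference, and washing removes the upstream kinases that might erase it.

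You should see much less peptide phosphorylation, roughly 20% of the IGF-1 plus solvent value after background subtraction, within the assay's linear range. The match needn't be exact, because the two sites contribute unequally. This will show reduced Akt activation in cells, without establishing direct binding or catalytic inhibition.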